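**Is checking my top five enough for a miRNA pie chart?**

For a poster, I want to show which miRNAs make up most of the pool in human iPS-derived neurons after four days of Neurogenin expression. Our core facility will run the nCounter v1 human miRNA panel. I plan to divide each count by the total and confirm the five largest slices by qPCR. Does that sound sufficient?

**Best answer:** Counts arise when probes hybridize to miRNAs, so your total includes only what the panel registers. It can miss miR-124, roughly four-fifths of the profiled pool in such neurons by qPCR estimates. Your five could all validate while the biggest slice is absent.

Assay the miRNAs you expect in neurons, alongside at least two anchors well detected by both methods. For anything missed, average anchor counts × 2^(anchor Cq − target Cq). That presumes near-doubling and similar responses, so calibrate with synthetic RNA before printing percentages. Then redraw the pie, marking that slice as estimated from qPCR.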